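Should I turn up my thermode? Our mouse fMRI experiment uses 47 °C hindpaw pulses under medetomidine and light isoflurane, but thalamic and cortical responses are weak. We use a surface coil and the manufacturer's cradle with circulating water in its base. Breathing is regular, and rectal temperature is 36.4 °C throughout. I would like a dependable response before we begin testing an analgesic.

Best answer: Most people would add a degree or two to the stimulus, but that leaves a possible competing stimulus underneath the mouse. To offset whole-body cooling, a heated base may drive belly contact to 44–47 °C, well beyond nociceptor threshold, with a normal core and a back around 35 °C. This could blunt paw responses through diffuse noxious inhibitory control.

Check your fiber-optic sensors against a known temperature in the field, where some underread badly. Then, with a thermally stable mouse in the bore, take separate readings under the body at the water loop, mid-trunk and front, plus back, scalp and air. The loop reading matters most.

Anything beyond roughly 39 °C calls for warmer surroundings and a cooler base. Aim for a suspended grid, separately heated floor and shell, and 36 °C air. Core, belly and back should all hold within about 0.5 °C of target. Measure the paw too, since it may receive less than the thermode setting.

Stronger BOLD responses are not guaranteed, so test the same pulses before and after the change.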